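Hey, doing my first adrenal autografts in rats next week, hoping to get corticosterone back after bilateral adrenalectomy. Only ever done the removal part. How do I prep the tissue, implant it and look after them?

Graft the capsule with its attached outer cortex, since that regenerates while the inner tissue mostly dies. Remove both glands intact into cold sterile saline, trim the fat, nick each and gently squeeze out the core. Leave each capsule whole or halve it, without scraping or mincing.

Implant straight away into small, bloodless pockets in the back muscle through your existing incision, using all the tissue from both glands. Close each with a nonabsorbable stitch, which also marks the site. The kidney capsule is a good alternative if you want easier histology.

Give warmth, buprenorphine and warmed subcutaneous saline, then provide 0.9% saline to drink alongside water for three to four weeks. Agree perioperative steroid cover and a rescue dose with your vet, but avoid prolonged dexamethasone because it suppresses the ACTH that drives regeneration. Weigh daily for two weeks and again when withdrawing saline. Lethargy, chilling or continued weight loss needs prompt fluids and glucocorticoid.

Expect corticosterone to return over two to six weeks, although stress responses may stay blunted and the medulla won't recover. Sample at a fixed time of day, and test with ACTH at four to six weeks. Include shams and a few ungrafted adrenalectomised controls, since accessory adrenal tissue can mimic success.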